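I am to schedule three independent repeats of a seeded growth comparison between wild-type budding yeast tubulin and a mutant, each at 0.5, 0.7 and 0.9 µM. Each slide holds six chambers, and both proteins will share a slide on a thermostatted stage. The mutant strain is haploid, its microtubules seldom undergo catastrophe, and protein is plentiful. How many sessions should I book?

Day-to-day temperature drift is the obvious worry, but sharing a thermostatted slide covers that. What my timetable really assumes is that one measuring range fits two samples with possibly different appetites for assembly. A keener subunit can start building away from its templates at concentrations where the ordinary one behaves well. Rare catastrophes hint at such a subunit here, so I could spend three sessions reproducing an unreadable result and believe that the mutant cannot grow.

I'll book a scouting session, three repeats and a reserve. Scouting will confirm the wild-type window and take pure mutant from 0.9 down to 0.1 µM. If it works only below the wild-type window, the repeats will use separate ranges and compare fitted slopes of rate against concentration.

If nothing works, the reserve goes to a 1:1 blend, a thinly tested fallback. I'll match it to pure wild type at 0.5, 0.7 and 0.9 µM total, with a second slide to check that 0.45 µM wild type alone fails to grow.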